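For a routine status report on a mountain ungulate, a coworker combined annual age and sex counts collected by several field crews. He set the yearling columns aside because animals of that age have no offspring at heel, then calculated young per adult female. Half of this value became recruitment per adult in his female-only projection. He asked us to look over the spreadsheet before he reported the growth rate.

Setting those columns aside removes only the yearlings that crews recognized. Where yearlings resemble adult females, others of both sexes probably remain in his denominator, and their share will differ among surveys. His projection would then produce too few young. With comparable coverage, a warning sign is that yearling females repeatedly number less than half of last year's young times their survival.

We recommend dividing young by adult females plus all yearlings, including males and unsexed animals, to obtain R. He must then undo the dilution by calculating female young as 0.5 × R × (adult females + 2 × yearling females), all at the same census. Counting these nonbreeders twice simply supplies the males that his model lacks.

In the top row, each stage's entry becomes its annual survival times half of next year's R. Only the entry for the young is doubled, since they become the next census's yearlings. He should confirm that this recovers the young in a herd of known composition.

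The factor of two assumes that crews meet male and female yearlings equally often. Pooling does nothing about unseen young.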